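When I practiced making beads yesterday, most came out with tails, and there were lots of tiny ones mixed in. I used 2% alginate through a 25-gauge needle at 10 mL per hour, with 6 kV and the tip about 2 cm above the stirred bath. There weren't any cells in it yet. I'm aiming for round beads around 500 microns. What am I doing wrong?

Your tip is most likely too close to the bath. Alginate leaves the needle stretched, and over 2 cm it can gel before rounding up. The short gap also strengthens the field, encouraging an unstable jet that sheds tiny satellites.

Change one thing at a time, checking about 20 beads under the microscope:

1. Raise the tip to 4 or 5 cm. This weakens the field, so the beads may grow until you retune the voltage.
2. Lower the flow to about 5 mL per hour, or 2 to 3 if satellites persist, so that drops detach cleanly.
3. Sweep from 5 to 10 kV in 0.5 kV steps. Beads should shrink as the voltage rises, so stop near 500 microns or back off when fine spray appears.
4. Turn the stirrer off or to its slowest setting, since a vortex drags soft beads into teardrops.

For the quickest diagnosis, collect briefly into a still bath at your current settings. If the tails vanish, stirring caused them. Otherwise, work on the gap.

If tails persist, try 0.01 to 0.05% Tween 20 in your practice bath to ease entry through the surface. If the beads are round but too large, use a 27- or 30-gauge blunt needle. Keep the tip clean, switching the voltage off before touching it, and recheck size once you add cells.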